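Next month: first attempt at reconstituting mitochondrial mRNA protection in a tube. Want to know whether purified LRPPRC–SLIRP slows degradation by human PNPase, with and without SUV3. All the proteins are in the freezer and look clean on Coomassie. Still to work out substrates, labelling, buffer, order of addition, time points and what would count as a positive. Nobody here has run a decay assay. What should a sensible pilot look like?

I'd run PNPase time courses with and without LRPPRC–SLIRP, each with and without SUV3.

1. Use 5 nM 5′ ³²P-labelled mitochondrial mRNA fragment, 100–200 nt, with an unstructured 3′ tail.
2. Try 20 mM Tris pH 7.5, 50 mM KCl, 3 mM MgCl₂, 1 mM DTT, 1 mM ATP and 2 mM phosphate, which PNPase requires.
3. First titrate PNPase to a roughly five-minute RNA half-life at 37°C.
4. Prebind 100–500 nM LRPPRC–SLIRP for 20 minutes, confirming by gel shift. Add PNPase alone or with one SUV3 dimer per trimer.
5. Quench in formamide/EDTA at 0, 2, 5, 15 and 45 minutes for urea gels.
6. Include no-PNPase and BSA controls, since Coomassie misses RNases.

I'd count a reproducible, dose-dependent doubling of half-life or a persistent stall band as positive.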